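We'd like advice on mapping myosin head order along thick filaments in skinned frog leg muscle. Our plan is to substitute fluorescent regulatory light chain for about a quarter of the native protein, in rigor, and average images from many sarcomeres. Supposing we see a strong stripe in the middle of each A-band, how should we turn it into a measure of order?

The stripe alone won't measure order. In rabbit psoas, partial rigor exchange itself leaves light chain brightest near the thick filament's center, and troponin C in the I-band. Reports differ from lab to lab, and frog may differ too, so compare your total intensity with a uniformly labeled filament blurred by your measured optics. Fit regional label densities if they disagree. Then image with excitation and emission each polarized along and across the fiber to obtain P2 = (3⟨cos²θ⟩ − 1)/2, θ being the probe-to-filament angle. Build your map from that brightness-independent quantity.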